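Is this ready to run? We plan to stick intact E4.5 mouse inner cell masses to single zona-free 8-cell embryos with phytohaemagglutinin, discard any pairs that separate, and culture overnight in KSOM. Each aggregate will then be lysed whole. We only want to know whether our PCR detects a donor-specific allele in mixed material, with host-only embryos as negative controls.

Best answer: You are joining a two-sided tissue to a partner without choosing which side touches. That can decide whether it gets enclosed, probably because one polarised epithelium cannot spread over another. With late inner cell masses, primitive endoderm left facing outward stays on the surface in place of trophectoderm, and the embryo can implant but fails before term. Anyone wanting pups should put the endoderm against the blastomeres.

Some of your aggregates may well have that defect. To mislead you, though, it would have to affect something you measure, and you are putting every cell into the same tube. A donor cell supplies the same allele whether it sat inside or outside. Pair them as they fall, culture overnight, and run the PCR with your controls as planned.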